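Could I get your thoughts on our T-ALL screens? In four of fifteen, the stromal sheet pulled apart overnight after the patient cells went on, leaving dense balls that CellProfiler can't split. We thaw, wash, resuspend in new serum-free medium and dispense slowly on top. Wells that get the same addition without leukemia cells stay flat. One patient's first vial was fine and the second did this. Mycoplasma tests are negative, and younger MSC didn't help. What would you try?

I'd first try resuspending the patient cells in MSC-conditioned medium. Primary leukemia cells added in fresh serum-free medium can detach healthy stroma that tolerates the medium alone, and vials from one patient can differ. The mechanism is unknown, though DNA and proteases from dying cells could contribute.

1. Rinse separate dishes of 70% confluent MSC with PBS and give them your serum-free medium for three days. Seed assay MSC in serum-free medium the day before thawing. On the day, spin the conditioned medium, suspend the patient cells in the fresh, undiluted supernatant, and add it to the existing medium as one third of the final volume. Some layers still lift, and the benefit may depend on your MSC and medium.
2. Remove DNA and dead cells. Thaw into warm medium with 10% FBS, spin, and treat with DNase I at 100 µg/mL for 15 minutes at room temperature, with magnesium present and no EDTA. Wash and pass through a 40 µm strainer. Below about 70% viability, add a density gradient or dead-cell removal beads, allowing for some cell loss.
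3. Check the total load. Seeding by live count means a poor vial delivers much more dead material. Rest the cells for one to two hours, wash, recount and try half your usual input.
4. Anchor the stroma better. Coat with fibronectin or collagen I and aim for 70 to 80% confluence, since a crowded, contractile sheet pulls away in one piece.
5. If it still lifts, try 1 to 2% FBS, which inhibits proteases and supports attachment. It can shift drug potency, so rerun a reference sample before comparing screens.

Compare viability, total cells added and stromal density in the four failures against the eleven good runs. Then split a troublesome vial between usual preparation, conditioned medium, DNase alone, full cleanup, half input and added serum, on coated and uncoated wells. Rescue by DNase implicates DNA, whereas needing full cleanup suggests other material from dead cells. You should know by morning. If conditioning helps, use it for every sample, checking that drug responses match fresh medium where both layers hold.

I wouldn't spend time tuning CellProfiler on the balls, because buried nuclei can't be counted reliably. For an irreplaceable sample, dissociate the wells and count live CD7-positive cells by flow with counting beads. From now on, inspect each plate just before dosing so you don't commit a drug library to collapsed stroma.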